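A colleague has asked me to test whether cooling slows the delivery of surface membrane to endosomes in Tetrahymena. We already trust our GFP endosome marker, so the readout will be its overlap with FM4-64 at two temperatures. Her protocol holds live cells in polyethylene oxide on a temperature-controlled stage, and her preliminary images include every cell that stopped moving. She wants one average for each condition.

Being motionless is not enough to qualify a cell. Time under the coverslip, especially in polyethylene oxide, can bring on apparent multivesicular phagosomes that collect FM4-64, and I could mistake their contribution for a temperature effect.

I will use fresh mounts at matched times after labeling. Viewing only the dye, I will search through each cell for big fluorescent compartments packed with smaller vesicles, then image and score only cells largely or entirely free of them. Both temperatures get the same rule, and I will report the fraction excluded beside each average.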